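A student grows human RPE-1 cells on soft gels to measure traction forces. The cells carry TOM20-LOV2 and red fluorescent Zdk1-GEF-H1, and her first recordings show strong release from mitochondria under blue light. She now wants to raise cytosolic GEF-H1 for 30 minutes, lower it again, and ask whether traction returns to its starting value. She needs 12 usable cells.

Most people would first switch off the light, wait three minutes and treat any remaining traction as a lasting response.

**1. Why could that mislead her, and what should she change first?**

Darkness resets LOV2 within tens of seconds, but the cytosol clears only if mobile cargo can reach available anchors. Her anchor is prone to aggregation and can release GEF-H1 well while taking it back poorly. The cells might keep pulling simply because GEF-H1 is still free.

For reversal, she should build the anchor in the order TOM20, coiled-coil linker, moxBFP, coiled-coil linker, LOV2. She should still expect to lose roughly half the cells to failed recapture, and so record at least 24. Support for this design is narrow and its advantage is unmeasured, so full recapture in a pilot at her intended exposure would justify keeping the original.

**2. How should she acquire the data?**

A reasonable starting schedule is 30 minutes at about 3 µW near 427 nm, three downward steps across 10 minutes, and 33 minutes in darkness. She should tune the power to the release she sees on her instrument. The moxBFP image comes last because its excitation also triggers release. For cytosolic cargo, she should read the minimum epifluorescence intensity in an area clear of dense mitochondria and the nucleus, as TIRF values may differ too much across experiments to combine.

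**3. Which cells can answer her question?**

Only those that took the cargo back can do so. Using bleach-corrected readings before light, at full release and after darkness, she computes R = (F_lit − F_end)/(F_lit − F_base) cell by cell. One means complete return, and zero means none. She also checks for restored mitochondrial labelling and for clumps, and lets both rate and plateau vary if she fits a decay. She then analyses traction in the recovering cells and reports the number excluded. Pooling everything would make two different outcomes resemble one incomplete relaxation.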